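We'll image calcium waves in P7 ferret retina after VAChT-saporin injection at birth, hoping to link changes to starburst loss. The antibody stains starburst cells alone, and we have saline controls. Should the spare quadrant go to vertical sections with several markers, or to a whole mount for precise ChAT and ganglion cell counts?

The options differ in how many layers you will inspect. That matters whenever selectivity rests on staining, since cells that don't label after fixation may still die in a treated animal. Counting the expected cells more precisely won't reveal them.

In neonatal ferrets, horizontal cells can be hit as hard as starburst cells by this conjugate, although photoreceptors look intact and most ganglion cells persist. The reason is unknown, as is how widely it happens. Your whole mount could make a mixed lesion look clean.

Choose the sections. Stain for ChAT, calretinin and Brn3a, add DAPI for thickness, and match eccentricity to controls. Score horizontal cells separately at the outer margin of the inner nuclear layer, and compare their proportional loss with the target's. If it is large and calbindin agrees, report that the treatment altered the waves and leave the starburst contribution open.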